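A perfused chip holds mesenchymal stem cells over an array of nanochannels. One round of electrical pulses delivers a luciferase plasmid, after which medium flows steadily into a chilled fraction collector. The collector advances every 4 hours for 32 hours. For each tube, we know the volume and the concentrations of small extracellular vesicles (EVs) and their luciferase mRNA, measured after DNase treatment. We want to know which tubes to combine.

Let cells release r(t) vesicles per hour, carrying an average of L(t) transcripts each. After correcting for transit through the tubing, a tube contains N = ∫r(t)dt particles and M = ∫r(t)L(t)dt copies, integrated over its interval. Obtain both by multiplying concentration by volume.

Pooling adds the counts, so yield is ΣM and loading is ΣM/ΣN. It follows that another tube lowers pooled loading whenever its M/N is below the current ratio.

Choosing tubes by particle count would work if L were constant. Choosing by cellular expression would require L to track it. Neither assumption is safe after nanoelectroporation. EV mRNA can crest with cellular mRNA near 8 hours, ahead of the release maximum near 12, then drop while the cells still express and secrete strongly. Late tubes then enlarge the denominator and barely change the numerator.

Therefore, begin both sums with the first tube, allowing no delay for packaging, and stop where ΣM flattens while ΣN keeps climbing. About 16 hours is a first guess. These timings have narrow support, so let this chip's fractions decide.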